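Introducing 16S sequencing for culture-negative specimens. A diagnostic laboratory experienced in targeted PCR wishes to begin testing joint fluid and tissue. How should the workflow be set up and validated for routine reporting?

Start with broad-range real-time PCR and Sanger sequencing, restricted to normally sterile specimens with suspected infection. Nanopore or Illumina sequencing is better if mixed infections are common, and referral is more economical for small numbers.

1. Reserve an aliquot before culture, typically 200 to 500 µl of fluid or 25 mg of tissue. Extract with proteinase K and bead beating.
2. Amplify roughly 500 bases covering V1 to V3 for 30 to 35 cycles. Use certified low-DNA reagents and test every lot, because background matters far more than in targeted PCR.
3. Include an extraction blank, no-template control, inhibition control and a weak positive of a non-clinical species.
4. Establish detection limits in both matrices using spiked Gram-positive and Gram-negative organisms, with about 20 replicates near the limit.
5. Test around 50 culture-positive and 50 uninfected specimens blind, plus culture-negative cases checked by a reference laboratory. Fix a positivity threshold from these, starting at about three cycles earlier than the blanks.
6. Use a curated database and CLSI MM18 criteria, generally requiring 99% identity and clear separation from other species.
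7. Require microbiologist authorisation, join external quality assessment and extend ISO 15189 accreditation.

With Nanopore or Illumina, trace contaminants enter PCRs at random and can miss the blank. If blanks split before PCR share a dominant contaminant, accept taxa exceeding it within the specimen, omit those below about 20% of it, and call the rest likely only if absent from blanks. Validate these cutoffs locally. Otherwise, require replicate PCR agreement for weak positives.

Skin organisms such as Cutibacterium need support from a second specimen. Reports should state that a negative result does not exclude infection. Retain targeted assays for Kingella kingae and tuberculosis, which are more sensitive.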